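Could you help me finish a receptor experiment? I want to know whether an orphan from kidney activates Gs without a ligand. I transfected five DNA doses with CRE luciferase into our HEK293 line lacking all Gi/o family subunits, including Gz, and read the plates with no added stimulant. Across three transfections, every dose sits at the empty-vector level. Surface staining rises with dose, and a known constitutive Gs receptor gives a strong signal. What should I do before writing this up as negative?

The usual approach is to compare a receptor titration with empty vector under one condition, and its flaw is that a CRE reporter shows only net activity. If a receptor activates both Gs and Gi, stimulation and inhibition can cancel at every dose. That requires inhibitory G proteins, however, and your cells have none, not even Gz. The ordinary comparison answers your question, and unstimulated cells provide the low background that favors detecting Gs.

1. Check that receptor and vector wells received the same total DNA, reporter DNA and medium, and were read at the same time after transfection.

2. Confirm that vector luminescence is above the cell-free blank and within the reader's linear range. Check that cells remained healthy at the highest receptor dose.

3. Within each transfection, average the technical replicates and calculate fold response as receptor luminescence divided by empty-vector luminescence. Do the same for the positive control.

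4. Plot fold response against DNA dose, with confidence intervals based on the three independent transfections. Put the surface staining alongside it to show that increasing amounts of receptor reached the membrane.

5. If the values stay near one, report no detectable constitutive Gs activity in this line over the expression range tested. Use the upper confidence limits to show how large an increase could have gone unnoticed.

You do not need extra forskolin conditions to look for cancellation, and pertussis toxin would have no Gi/o to uncouple. If the checks above pass, you can write up the plates you already have.

Keep the conclusion to Gs. These cells cannot tell you whether the receptor couples to Gi, and the experiment does not address Gq, G12/13, responses to a ligand or coupling in the kidney itself.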